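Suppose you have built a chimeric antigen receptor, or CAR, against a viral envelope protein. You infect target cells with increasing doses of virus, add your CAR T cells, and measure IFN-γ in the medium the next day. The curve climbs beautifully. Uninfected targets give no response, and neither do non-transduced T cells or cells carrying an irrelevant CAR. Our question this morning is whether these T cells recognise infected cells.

Envelope proteins sit on free virions too, and virions can trigger a CAR directly. More infection means more virions, so your curve could climb without any cell being recognised. Your controls stay negative either way, and washing misses particles released later. So give all three T cell populations graded doses of purified virions, without targets, for 24 hours. If only the specific CAR responds, it recognises virions, and your coculture signal could come from particles, cells or both. Claim cell recognition only with separate evidence, such as surface antigen staining together with specific lysis.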